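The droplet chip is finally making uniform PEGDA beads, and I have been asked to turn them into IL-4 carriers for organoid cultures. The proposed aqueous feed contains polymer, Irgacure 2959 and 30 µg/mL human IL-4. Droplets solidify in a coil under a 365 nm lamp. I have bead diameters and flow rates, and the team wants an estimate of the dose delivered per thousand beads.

Multiplying bead volume by feed concentration could overstate delivery enormously. Droplets face curing radicals just as bulk gels do, and so little cytokine could be almost entirely lost.

I will make unloaded beads with 5% 3-sulfopropyl acrylate potassium salt to slow release through charge attraction. Once thoroughly washed, sterilised and rinsed, they can absorb IL-4 from five volumes at 2 µg/mL for 24 hours at 37 °C. Bulk-gel timings may not transfer to small beads, so I will measure uptake, release and activity before quoting a dose.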